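Stop-codon suppression is meant to place an unnatural amino acid in a protein, using an engineered enzyme to load it onto transfer RNA. In tobacco lysate, however, azido-phenylalanine goes in without that enzyme, probably because plant enzymes load it. Omitting the added component does not remove the activity.

Bacterial mutants fed to germ-free mosquito larvae pose a related problem. At a heavy inoculum, strains lacking a useful metabolic pathway can support normal development, probably because they bring nutrients ready made. In each case, a condition defined as lacking something seems to obtain it by another route.

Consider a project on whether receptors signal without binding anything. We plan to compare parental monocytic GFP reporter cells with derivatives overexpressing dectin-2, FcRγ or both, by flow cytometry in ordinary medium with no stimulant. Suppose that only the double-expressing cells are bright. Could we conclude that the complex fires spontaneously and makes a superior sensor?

The inference equates nothing added with nothing present. Wherever a preparation can provide the input, its negative control may include a real response. Here, high-mannose glycans correspond to the lysate's enzymes and the inoculum's nutrients. They come with the culture, and dectin-2 can bind them. The four lines establish receptor dependence, but assigning all that signal to spontaneous firing would probably exaggerate it.

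The likelier reading is that extra FcRγ exposes weak recognition of those glycans. To test it, maintain cells for about 48 hours with 25 mM mannose, which occupies the receptor without clustering it, alongside 25 mM galactose and unsupplemented cultures. Measure after a 16-hour mock stimulation. A decrease confined to mannose, with dectin-1 signaling intact, supports recognition. Any remainder could be incomplete competition, old GFP or spontaneous activity.

Sensor quality is a separate matter, since sensitization can boost fluorescence and reduce EC50 while transmitting less information. Before claiming superiority, compare channel capacity using about 100,000 cells per line across nine or ten doses.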